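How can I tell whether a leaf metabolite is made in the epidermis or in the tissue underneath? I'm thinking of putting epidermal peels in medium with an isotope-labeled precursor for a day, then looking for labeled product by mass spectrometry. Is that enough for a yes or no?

Feed the whole leaf through its petiole first, then peel at intervals, freeze both fractions immediately and compare their labeling. Incubated peels could give you a false no. In one narrow-leafed lupin cultivar, lower epidermis loses nearly all its alkaloids within six hours in B5 feeding medium. The cause is unsettled, and peels might fare better in other media or species. Whole-leaf feeding works for lupanine and is a sensible default, though not proven superior. It can't exclude rapid import, so confirm the source with biosynthetic gene expression and mass spectrometry imaging.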